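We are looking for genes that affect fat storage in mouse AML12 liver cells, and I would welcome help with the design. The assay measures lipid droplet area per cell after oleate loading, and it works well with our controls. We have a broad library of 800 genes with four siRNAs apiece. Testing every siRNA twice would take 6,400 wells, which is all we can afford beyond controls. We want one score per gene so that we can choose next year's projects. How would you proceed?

Since you only need a ranking, put each gene's four siRNAs in the same well. This can be at least as reproducible as averaging four separate wells, possibly because each sequence's off-target effects are diluted while all four attack the intended transcript. Your current design would exhaust the budget without trying any new sequences, and sequence bias is usually the largest error.

1. Check the format first. Support for pooling is narrow, other labs have had mixed results, and liver cells may differ. Run a subset of genes as pools and as singles with equal replication. Correlate each format's gene scores with the average of independent siRNAs from a second vendor. Expect weak correlations, and bootstrap over genes to judge the difference. Continue with pools unless singles clearly win.

2. Mix the four siRNAs in equal amounts, holding the total at the dose you would use for one, such as 20 nM.

3. Perform two independent transfections, which takes 1,600 library wells. The second lets you spot failures. If they agree well, a third adds little.

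4. Normalize within each plate. Let y be droplet area per cell, log-transformed if it is strongly skewed. Calculate z = (y − median)/(1.4826 × median absolute deviation), taking both statistics from that plate's library wells. This assumes most genes do little, so avoid clustering known lipid genes on one plate.

5. Average each gene's two z values and sort the list.

6. Use the remaining wells for different sequences, working down from the strongest candidates. Give these siRNAs individual wells, because you now need to see whether several produce the phenotype independently.

Protect the budget for that last step. A pool can alter droplets through an unintended target in both runs, so matching duplicates are not enough to justify a year's project.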